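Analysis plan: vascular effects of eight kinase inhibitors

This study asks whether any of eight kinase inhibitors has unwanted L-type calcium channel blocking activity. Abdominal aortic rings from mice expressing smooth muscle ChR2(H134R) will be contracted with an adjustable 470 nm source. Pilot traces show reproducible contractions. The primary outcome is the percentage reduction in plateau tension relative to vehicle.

Light-evoked tension arises through L-type channels at low irradiance, but increasingly bypasses them at high irradiance, apparently because ChR2 conducts calcium itself. A near-maximal stimulus would therefore make true blockers appear harmless. Since this mechanism is inferred and thresholds vary between preparations, we will establish irradiance locally before analyzing any inhibitor.

Calibration rings will receive seven-minute exposures spanning 0.01 to 7 mW/mm² at the tissue, concentrated below 0.2. We will repeat these in 1 µM nifedipine, verified to nearly abolish KCl contraction. Each series will be fitted to T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 is half-maximal irradiance, and s is slope.

The upper limit will be the highest irradiance at which 1 − T(nifedipine)/T(vehicle) is at least 0.95. Testing will use fresh rings below that limit, despite submaximal force. Because ChR2 also alkalinizes cells, settings above 0.1 mW/mm² will require demonstrated intracellular pH stability.

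Runs with substantial contraction in the nifedipine control will be repeated under dimmer light. Hits will remain provisional until confirmed by calcium current recording.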